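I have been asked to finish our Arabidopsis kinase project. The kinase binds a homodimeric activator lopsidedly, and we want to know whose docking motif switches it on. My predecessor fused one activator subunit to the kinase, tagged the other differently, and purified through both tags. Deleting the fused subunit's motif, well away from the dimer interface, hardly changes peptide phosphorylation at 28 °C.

Before I write "dispensable", I need to know what was in that tube. The motif could anchor the whole assembly. Without it, the unfused subunit might escape after purification and form wild-type dimers that activate the kinase anyway. I will run each construct through size exclusion with multiangle light scattering at 28 °C in kinase buffer, watching for free dimer and double-sized assemblies. Only constructs remaining one species of the correct mass will count. If this mutant separates, its rate describes a mixture, and I will try the reciprocal deletion under the same test.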